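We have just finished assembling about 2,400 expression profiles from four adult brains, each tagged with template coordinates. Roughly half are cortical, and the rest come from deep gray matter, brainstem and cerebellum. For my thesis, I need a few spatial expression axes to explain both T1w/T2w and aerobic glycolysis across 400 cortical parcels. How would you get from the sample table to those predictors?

Expression differs far more between brain structures than across cortex, and those differences can expose axes that cortex alone shows faintly. So keep all 2,400 profiles, correcting for donor across structures together. Fit partial least squares against standardized (|x|, y, z) and retain about three components. Only afterward, interpolate the cortical samples' scores, average them by parcel, and regress each map on them jointly. Both maps may be better explained this way. The evidence is still narrow, so also fit cortex alone and bootstrap the gap in R².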